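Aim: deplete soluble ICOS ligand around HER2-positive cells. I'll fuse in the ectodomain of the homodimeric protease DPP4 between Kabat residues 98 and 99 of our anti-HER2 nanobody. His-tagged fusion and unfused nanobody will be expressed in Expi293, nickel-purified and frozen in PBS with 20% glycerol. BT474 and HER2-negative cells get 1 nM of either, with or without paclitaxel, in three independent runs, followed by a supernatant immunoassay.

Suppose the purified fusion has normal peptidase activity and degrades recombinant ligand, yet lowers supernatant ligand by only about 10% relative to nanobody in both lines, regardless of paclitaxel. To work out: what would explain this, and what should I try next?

Normal peptidase activity and cleavage of recombinant ligand show that the DPP4 portion survived expression and purification. Neither tests whether the fusion binds HER2, and the unfused nanobody cannot answer that because its binding site is intact. Equal depletion in both lines is what free, untargeted enzyme would produce.

Working backwards leads to the insertion site. Kabat residues 95–102 form heavy-chain CDR3, so positions 98 and 99 lie within the loop that usually contributes most to a nanobody's antigen binding. The design splits that loop with more than 700 residues of enzyme, which then dimerises. A terminal fusion would often be tolerated, but this insertion is very likely to distort or bury the binding surface. At 1 nM, even a shift in dissociation constant from an illustrative 1 nM to 100 nM would cut occupancy from roughly half to about 1%. Complete loss of binding is plausible, and having two damaged sites per dimer is unlikely to rescue it.

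Alternatively, bound enzyme might cleave too slowly to deplete the whole supernatant, or the immunoassay might still recognise cleaved ligand. Either could hide a targeting benefit, and running digested ligand through the immunoassay would check the latter. Neither is as directly implicated as the interrupted CDR3.

The likeliest explanation is that the insertion has disabled HER2 binding, leaving about 10% depletion from enzyme in solution, which paclitaxel would not be expected to improve. Compare fusion and nanobody binding to both lines by anti-His flow cytometry, titrating around and above 1 nM. Then rebuild with the intact nanobody joined through a flexible linker to the N terminus of the DPP4 ectodomain. Confirm both binding and catalysis before repeating the depletion experiment, including a nonbinding nanobody–DPP4 fusion at matched enzyme activity.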